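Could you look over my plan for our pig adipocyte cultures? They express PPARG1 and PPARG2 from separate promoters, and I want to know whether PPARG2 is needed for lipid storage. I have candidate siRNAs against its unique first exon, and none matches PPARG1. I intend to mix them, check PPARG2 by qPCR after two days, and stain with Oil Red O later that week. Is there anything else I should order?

Order primers for PPARG1 and for a common exon. Neither a separate promoter nor a missing target site guarantees that PPARG1 will hold still. Plan for a skewed ratio, with PPARG1 possibly up under one siRNA and down under another, generally moving less than PPARG2. That expectation rests mainly on a few genes in mammary cells, so pilot it in yours.

1. Keep the siRNAs unmixed, using four if the exon allows. Add a non-targeting control, a second control transfection, a PPARG1 knockdown and a pool against all PPARG.
2. Run all three qPCR assays on every condition, in three independent transfections.
3. Calculate 2^(−ΔΔCt) for each isoform, then divide the PPARG2 value by the PPARG1 value. Believe PPARG1 shifts that repeat and exceed control noise.
4. Retain siRNAs that lower PPARG2 both against control and against PPARG1, even if PPARG1 moves.

Your case is strongest if staining falls whichever way PPARG1 goes and differs from the PPARG1 knockdown. Otherwise, PPARG1 changes or off-target effects could explain it.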